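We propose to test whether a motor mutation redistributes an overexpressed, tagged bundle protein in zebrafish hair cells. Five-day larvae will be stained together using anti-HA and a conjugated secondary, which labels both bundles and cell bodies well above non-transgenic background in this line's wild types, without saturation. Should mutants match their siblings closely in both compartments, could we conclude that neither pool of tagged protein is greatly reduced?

A finding of no change in a transported protein needs care, because the pool in transit is often too faint to see in any genotype, and its disappearance then goes unrecorded. Endogenous Cdh23 is an example. Conjugated secondaries show it in bundles, but exposing the cell-body pool, and its decline in myo7aa mutants, takes a biotinylated secondary, peroxidase complex and tyramide.

That failure requires a compartment that is blank in wild type. In this proposal both start well above background, so a large fall in either would be seen. Amplification is unnecessary when every relevant pool is already visible. I support the inference for the tagged protein, and recommend proceeding with the conjugated secondary and scoring the two compartments as written.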